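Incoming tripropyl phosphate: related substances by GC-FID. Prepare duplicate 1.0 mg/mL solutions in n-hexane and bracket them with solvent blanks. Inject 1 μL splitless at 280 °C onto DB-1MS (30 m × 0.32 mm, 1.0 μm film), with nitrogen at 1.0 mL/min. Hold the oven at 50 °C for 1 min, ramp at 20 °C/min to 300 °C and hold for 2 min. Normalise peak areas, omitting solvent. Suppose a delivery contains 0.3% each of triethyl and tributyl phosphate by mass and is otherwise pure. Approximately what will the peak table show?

The table should show three peaks: triethyl phosphate first at roughly 0.2–0.25% of the area, tripropyl phosphate at about 99.4%, and tributyl phosphate last at roughly 0.35%. Duplicates should agree closely, and the blanks should show no significant peaks at these positions.

On this non-polar column the esters elute in order of volatility. Neighbouring compounds differ by three carbons, so they will be well separated from one another and from hexane. Each injection delivers about 1 μg of the main compound and 3 ng of each impurity. The main peak may front somewhat, but both impurities are comfortably measurable by FID.

The detector responds approximately to carbon content. The three esters contain about 40%, 48% and 54% carbon by mass, respectively, so triethyl phosphate reads a little below its true 0.3% and tributyl phosphate a little above.

Incomplete vaporisation could distort these proportions if one component were much less volatile than the others. Here the boiling points are about 215, 252 and 289 °C. Although the last slightly exceeds the inlet temperature, nanogram quantities evaporate readily into carrier gas well below their boiling point. Brief passage through a clean, deactivated liner at 280 °C should also cause little decomposition. The inlet should therefore neither add peaks nor appreciably change their proportions.

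Report two related substances totalling about 0.6%, with a purity of about 99.4% by area.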